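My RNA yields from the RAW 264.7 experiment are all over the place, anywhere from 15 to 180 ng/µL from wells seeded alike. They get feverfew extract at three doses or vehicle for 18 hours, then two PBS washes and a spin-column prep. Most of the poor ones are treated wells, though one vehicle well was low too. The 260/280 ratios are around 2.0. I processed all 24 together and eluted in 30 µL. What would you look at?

My best bet is that you're losing cells before lysis. Feverfew contains parthenolide, which can kill RAW 264.7 cells at low micromolar concentrations, and stressed cells come away easily during two PBS washes. The low vehicle well suggests that handling contributes too. Check whether yield falls with dose, then line the yields up against processing order. A dose trend points to toxicity, while a positional or order trend points to the washes or prep. If it's an ethanolic extract and the lower doses fare worst, check the top dose for precipitate, since harmful constituents may be dropping out of the medium there.

On the next plate, photograph the wells before and after washing. If they're already sparse or rounded, run a viability assay on all three doses at 18 hours and lower the doses or shorten the exposure, aiming for at least 80 to 90% viability. An ATP assay or cell count is safer than MTT, which plant extracts can reduce directly. If the cells vanish during washing, skip the washes, aspirate thoroughly and add lysis buffer straight to the well. Do a few wells at a time so none dry out.

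If the monolayers look equal just before lysis, suspect incomplete lysis or elution. Use about 350 µL of lysis buffer with reducing agent, as your kit directs, and homogenise well, since viscous lysate clogs columns. Do the dry spin, put the 30 µL directly on the centre of the membrane, wait a couple of minutes and run the eluate through again. Two batches of 12, with treatments spread across both, are easier to handle evenly. Splitting one pooled lysate over three or four columns will show how much scatter comes from the prep alone. Also remix the suspension often while seeding, as these cells clump and settle quickly.

Your existing samples may still be usable. Even 15 ng/µL gives you about 450 ng, enough for RT-qPCR with 100 ng input throughout. The 260/280 says nothing about integrity, so check that on a few low samples, and be wary of expression changes at any dose that killed cells.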